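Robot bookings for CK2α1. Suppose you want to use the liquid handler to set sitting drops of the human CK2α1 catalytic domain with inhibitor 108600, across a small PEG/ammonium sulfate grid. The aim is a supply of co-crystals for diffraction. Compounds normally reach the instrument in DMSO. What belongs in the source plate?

1. Load 10 mM 108600 in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. On cover slides this stock yields co-crystals, whereas DMSO, despite dissolving the compound, yields only heavy precipitate.
2. Dispense 0.2 µl per 2 µl drop, to preserve the working proportions.
3. Set one matching cover-slide drop by hand, since the recipe is unproven in robotic sitting drops.
4. Incubate at 20 °C, and take forward crystals whose omit maps confirm binding.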